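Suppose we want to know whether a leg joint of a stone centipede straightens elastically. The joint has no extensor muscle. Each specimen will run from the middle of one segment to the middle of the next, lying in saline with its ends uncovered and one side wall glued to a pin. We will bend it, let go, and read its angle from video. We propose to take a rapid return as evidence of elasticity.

Take a rapid return as elastic, just as proposed. The justification follows from the torques that can straighten a joint without an extensor:

restoring torque = elastic torque + ΔP × A × r.

Here ΔP is the excess of internal over external pressure, A is the effective area on which it acts, and r is the lever arm about the hinge. Video shows only the motion produced by the sum.

In a whole detached leg, bending may compress retained hemolymph, so both terms can grow with the bend and cannot be told apart. That is probably why a Spirostreptus millipede's legs spring straight although its isolated joints do not. To assign recoil to the first term, one must make ΔP zero.

These specimens already meet that condition. Each ends in two half segments that communicate with the bath, so displaced fluid simply leaves. With ΔP at zero, the equation reduces to restoring torque = elastic torque, and no additional preparation is needed. Film the releases and report the joints that return rapidly as elastic.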